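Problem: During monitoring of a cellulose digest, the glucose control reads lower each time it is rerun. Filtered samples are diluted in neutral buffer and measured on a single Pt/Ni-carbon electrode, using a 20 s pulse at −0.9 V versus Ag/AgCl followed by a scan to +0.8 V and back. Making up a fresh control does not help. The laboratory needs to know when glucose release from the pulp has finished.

Action: After every scan, hold at −0.2 V for 60 s in the same unstirred solution, then change samples. Nickel oxidizes the glucose here, with platinum mainly supplying hydroxide, and this hold probably frees gluconate from the nickel. Avoid holds at 0 to +0.2 V, which worsen the decline. The −0.9 V pulse is no substitute, so complete the gentle hold before it. The setting is provisional, so compare nearby potentials on separate electrodes using your highest standard, and choose the one with the steadiest raw currents before remeasuring the digest.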